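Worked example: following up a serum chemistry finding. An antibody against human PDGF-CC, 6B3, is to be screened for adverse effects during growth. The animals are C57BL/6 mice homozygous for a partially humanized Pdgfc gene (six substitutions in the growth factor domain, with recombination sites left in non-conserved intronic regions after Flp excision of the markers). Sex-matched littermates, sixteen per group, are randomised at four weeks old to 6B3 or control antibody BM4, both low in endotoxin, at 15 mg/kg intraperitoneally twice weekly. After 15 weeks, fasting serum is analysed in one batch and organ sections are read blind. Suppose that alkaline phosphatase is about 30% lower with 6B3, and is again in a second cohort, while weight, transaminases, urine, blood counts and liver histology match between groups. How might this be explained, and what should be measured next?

A decrease that recurs in randomised littermates is probably an effect of 6B3. Could the engineered allele have already weakened PDGF-CC, leaving little for the antibody to block? That would matter if it erased the contrast between treatments, but both groups carry the same allele and they still differ by 30%. Sites in non-conserved introns are also unlikely to disturb expression much, so the finding can be followed up as it stands.

Serum alkaline phosphatase in mice comes mainly from bone, with contributions from intestine and liver. Liver injury or cholestasis would usually raise it, and transaminases and histology match. Equal weights argue against undernutrition, while fasting reduces variation in the intestinal fraction. That leaves bone as the leading source. PDGF-CC signals through PDGFRα on mesenchymal cells, including osteoblast progenitors, so neutralising it during growth could plausibly reduce osteoblast number or activity. Total enzyme activity alone cannot show whether the skeleton has suffered.

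The most likely explanation is therefore reduced bone formation. Measure alkaline phosphatase isoforms first to confirm the source, together with serum P1NP for formation, CTX-I for resorption, and calcium and phosphate. Then assess femur length, growth plates and bone structure by micro-CT, comparing within each sex, and use double calcein labelling in a further cohort to measure formation rate. Lower bone alkaline phosphatase, P1NP and formation rate would confirm that 6B3 slows bone formation.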